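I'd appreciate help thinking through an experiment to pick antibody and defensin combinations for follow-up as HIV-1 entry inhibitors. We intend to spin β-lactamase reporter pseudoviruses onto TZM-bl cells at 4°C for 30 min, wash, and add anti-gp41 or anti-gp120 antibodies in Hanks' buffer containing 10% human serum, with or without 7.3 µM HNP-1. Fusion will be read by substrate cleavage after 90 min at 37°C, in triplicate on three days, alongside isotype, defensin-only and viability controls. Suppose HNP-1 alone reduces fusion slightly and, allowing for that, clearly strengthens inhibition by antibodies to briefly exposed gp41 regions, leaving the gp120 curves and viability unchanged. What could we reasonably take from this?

If these combinations later failed despite clean controls, I would look first at the synchronised entry step. Spinning virus onto cold, receptor-rich TZM-bl cells and then adding antibody tests only what happens after attachment, and every control shares that format. The lifetime of exposed gp41 depends on the envelope and on receptor density, so the benefit could differ in primary T cells. That is quite likely to change its size, but gives little reason to think the enhancement you measured is false. Prebinding can also disadvantage some gp120 antibodies, so their unchanged curves apply to this format.

The other candidate is an effect of HNP-1 on substrate loading or cleavage that spares viability. To mislead you, it would have to appear with gp41 antibodies while sparing the gp120, isotype and defensin-only wells. That is unlikely, and you have already allowed for the small effect of defensin alone.

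You could reasonably conclude that HNP-1, at a weakly inhibitory concentration in 10% serum, sensitises entry of this pseudovirus to antibodies against transiently exposed gp41 regions. This fits slower refolding of the envelope protein leaving those regions accessible for longer, although the curves alone do not establish that mechanism. Take forward the gp41 combinations with the largest shifts in potency, use timed antibody addition to test for prolonged exposure, and check their breadth with other envelopes and primary CD4 T cells.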